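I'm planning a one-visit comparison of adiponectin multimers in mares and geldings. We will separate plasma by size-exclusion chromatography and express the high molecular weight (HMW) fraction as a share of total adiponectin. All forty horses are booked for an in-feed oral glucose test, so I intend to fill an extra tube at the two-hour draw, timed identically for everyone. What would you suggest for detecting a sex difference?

Move your extra tube to just before the glucose meal, with hay and concentrates withheld for three hours or more. By two hours, circulating HMW adiponectin has commonly climbed by a fifth to a half while the total appears unchanged, so your column would receive plasma with an inflated HMW share. Identical timing will not cancel this, because mares tend to rise more than geldings. The test itself could create your sex difference. Compare the groups using pre-meal shares, and keep the later draw for insulin and glucose.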